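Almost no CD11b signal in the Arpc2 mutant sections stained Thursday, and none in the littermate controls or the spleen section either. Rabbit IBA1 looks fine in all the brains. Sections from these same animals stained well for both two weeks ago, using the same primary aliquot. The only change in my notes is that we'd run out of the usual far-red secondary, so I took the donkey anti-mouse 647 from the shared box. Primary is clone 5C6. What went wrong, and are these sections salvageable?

The secondary is the problem. Clone 5C6 is a rat antibody against mouse CD11b, so it needs an anti-rat secondary. Donkey anti-mouse will detect it poorly, or hardly at all if cross-adsorbed against rat. That explains why the spleen and controls failed too, while IBA1 was fine.

The sections are very likely salvageable, because the primary should still be bound. I'd try this on the spleen and one control brain section first.

1. If they're mounted, soak the coverslips off in PBS, letting them slide away without prising. Hard-set mountant may need an overnight soak.
2. Wash three times for 10 minutes in PBS, then block for 30 to 60 minutes in 5% normal donkey serum with your usual detergent.
3. Add donkey anti-rat 647, cross-adsorbed against mouse and rabbit, at about 1:500 for two hours at room temperature in the dark. Goat anti-rat is also fine, provided none of your other secondaries recognises goat.
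4. Wash three times, remount and image at your previous settings.

If the signal is weak, some primary has probably been lost during storage and washing. Reapply 5C6 overnight at 4°C at your usual dilution, then repeat the anti-rat step. If sections are precious, do this from the outset. Should that fail as well, stain a fresh spleen section to test the replacement secondary and the primary aliquot.

The anti-mouse 647 will remain on the tissue and may have labelled endogenous mouse IgG, particularly in vessels, spleen or anywhere the blood-brain barrier is leaky. Check Thursday's far-red images for this, especially in the mutants. If there's appreciable background, put the anti-rat in a different free channel.

Rescued sections should be fine for localisation and morphology. For comparing CD11b intensity, stain fresh mutant and control sections together, since the extra handling makes these a poor match for the earlier batch. It's also worth writing "rat, use anti-rat" on the 5C6 box, as the "anti-mouse" on the label makes this an easy slip.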